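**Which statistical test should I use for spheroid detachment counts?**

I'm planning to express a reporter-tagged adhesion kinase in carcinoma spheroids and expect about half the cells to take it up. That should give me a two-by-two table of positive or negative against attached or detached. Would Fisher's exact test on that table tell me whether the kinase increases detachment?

**Best answer**

No test on that table can answer your question, because it contains no spheroids grown without the construct. It only shows which cells leave more often within a treated culture.

The distinction can flip your conclusion. With transient GFP-FAK in cultured SCC38 and SCC42B cells, transfection makes spheroids shed, but mainly reporter-negative cells come off. Your table would suggest that the kinase holds cells in place. With another line or kinase, you should check the negative cells before trusting them as a reference.

Make a reporter-only culture alongside each transfection, with comparable spheroid size and efficiency. In both cultures, find the proportion of counted cells that have detached, first overall and then among positives and negatives separately. Subtract control from test for each of those groups. Use subtraction because the control proportion can be zero.

Run your statistics on those differences, with independent transfections as the replicates, and let the overall difference answer whether the construct increases detachment.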